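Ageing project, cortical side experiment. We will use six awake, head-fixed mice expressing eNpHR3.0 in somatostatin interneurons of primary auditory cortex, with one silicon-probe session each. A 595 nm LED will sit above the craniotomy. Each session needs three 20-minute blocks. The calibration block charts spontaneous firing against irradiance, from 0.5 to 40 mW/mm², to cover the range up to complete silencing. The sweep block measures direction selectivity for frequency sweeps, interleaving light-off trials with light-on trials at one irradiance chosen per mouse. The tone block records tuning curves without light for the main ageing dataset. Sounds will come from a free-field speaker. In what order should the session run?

What if the cortex does not return to normal after complete silencing? Awake cortex relies on inhibition to restrain recurrent excitation, and the top calibration steps remove a major source of it. Tuning curves recorded afterwards would carry any lasting change into the ageing dataset. The sweeps would suffer too, because light-on and light-off trials would share the altered state and neither would show normal selectivity.

We do need an irradiance before the sweeps, but a few dim steps can find one that affects firing. Nothing else depends on the rest of the curve.

Principles take us only as far as that possibility. It took experiment to show that strong suppression can sometimes wipe out sound responses and leave cortex persistently bursty. The risk is unquantified and labs' results are mixed, so we should look for it in our own recordings.

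Let's run tones, a dim ramp stopping at the first clear rise in firing, sweeps at that irradiance, and the bright calibration last. To check for a state change, we compare light-off firing and burstiness before any light and after each later stage.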